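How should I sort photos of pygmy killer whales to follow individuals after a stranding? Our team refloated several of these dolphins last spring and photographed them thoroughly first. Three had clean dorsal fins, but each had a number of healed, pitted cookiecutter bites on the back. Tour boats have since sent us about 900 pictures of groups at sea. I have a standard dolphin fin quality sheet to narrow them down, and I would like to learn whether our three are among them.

Keep every picture in which body detail can be read, regardless of heading, range, or whether the fin is in the frame. Your three animals are recognizable by pits, and pits can be more obvious from an oblique view, probably owing to shading. A fin sheet penalizes that view because it distorts outlines, so it could reject your only evidence of survival.

Rate the backs by adding two numbers. Focus is 1 for excellent, 4 for moderate, or 9 for poor. Contrast is 1 for ideal, 3 for reasonable, or 9 for poor. Treat 2–4 as excellent, 5–7 as good, 10 as fair, and 12 or above as poor. Let angle and fin visibility count only toward a separate fin rating.

Compare scar positions with the same side in your stranding pictures. Two reviewers should agree on several marks, including a conspicuous one.

Support for angled views is limited and comes from a different species. Check it by following pits through any bursts you received, and remember that failing to find an animal does not show it died.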